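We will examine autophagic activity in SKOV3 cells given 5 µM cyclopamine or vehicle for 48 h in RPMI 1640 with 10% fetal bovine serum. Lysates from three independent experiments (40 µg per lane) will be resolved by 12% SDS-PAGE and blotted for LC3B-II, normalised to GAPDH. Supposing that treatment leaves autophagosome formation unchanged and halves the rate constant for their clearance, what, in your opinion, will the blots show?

I picture an LC3B molecule in one of these cells. It is lipidated onto a forming autophagosome, travels with it, and is then either released from the outer membrane or degraded in a lysosome. The band measures how many molecules are partway through that journey. At steady state, the pool equals the formation rate divided by the clearance rate constant, so unchanged formation and a halved constant give twice the pool.

Would the cell have reached that state by harvest? Autophagosomes normally turn over in tens of minutes to a few hours. Even at half speed, 48 hours allows many turnovers, and clearance would have to take the better part of a day for the increase to fall appreciably short. I also wonder whether two days in the same medium, followed by washing, would starve the cells. With 10% serum, subconfluent cultures and prompt cold lysis, that effect should be small and shared with the vehicle control.

My other thought is that a stronger band could be mistaken for increased autophagy, since faster formation would look the same. That ambiguity would matter if I were inferring an unknown mechanism from the blot. Here you have specified the mechanism, so it doesn't alter the prediction. The cell ends up with twice as many autophagosomes, each cleared half as readily, and total throughput returns to about its original level.

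I expect a stronger LC3B-II band with cyclopamine, at roughly 14 to 16 kDa and about twice the vehicle value after normalisation to GAPDH, provided both signals are within the linear range. LC3B-II on other membranes could make the rise slightly smaller. The increase would reflect slower clearance, and if you later want to demonstrate that, a short saturating bafilomycin A1 treatment should add a similar amount of LC3B-II in both groups.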